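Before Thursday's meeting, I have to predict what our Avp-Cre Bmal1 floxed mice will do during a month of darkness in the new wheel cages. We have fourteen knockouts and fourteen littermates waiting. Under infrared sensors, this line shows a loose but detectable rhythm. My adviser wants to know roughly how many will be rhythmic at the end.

My prediction is only a few knockouts. Tempting as it is to expect exercise to help, this genotype's weak infrared rhythm usually lasts, while its wheel rhythm mostly dissolves after about 10–20 days. Sturdy mutants show similar period changes on either device, but persistence here depends on the device and the days scored. I'll test each mouse's first and last seven days with separate periodograms, since a month-long analysis could conceal the loss. Results elsewhere are mixed, so I'll leave the infrared sensors running and check both readouts.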